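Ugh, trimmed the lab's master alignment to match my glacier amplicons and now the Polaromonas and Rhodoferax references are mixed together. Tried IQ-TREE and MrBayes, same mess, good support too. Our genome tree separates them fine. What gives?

Most likely, trimming removed sites that separate these close relatives, letting any errors in the master alignment dominate. Both programs got the same alignment, so neither their agreement nor high support can expose its errors.

1. Strip the gaps and realign untrimmed references and amplicons together with MAFFT, including neighbours such as Limnohabitans and Curvibacter. Compare full-length and trimmed trees from both alignments. If realignment fixes the mixing, suspect the master.
2. If the genera separate only at full length, keep the realigned reference tree fixed and place your amplicons with EPA-ng or pplacer. Report placements split between genera as Comamonadaceae.
3. If they still mix, check the offending references against type strains for wrong labels or chimeras.
4. If clean, realigned, full-length sequences also mix, 16S itself is the limit. Constrain the reference topology to your genome tree with IQ-TREE's -g option.

If genus identity is essential, use metagenomes or isolate genomes. Should you have overwritten the master, restore it first.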